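A measurement that merges components can conceal what any one of them does. When alternating current is applied to the cerebellum, neurons downstream often fire at two opposite points in each cycle. The standard synchrony score adds these as arrows pointing in opposite directions, so a tightly driven cell can appear indifferent. Other components need not oppose a signal to obscure it, since unchanged ones dilute it.

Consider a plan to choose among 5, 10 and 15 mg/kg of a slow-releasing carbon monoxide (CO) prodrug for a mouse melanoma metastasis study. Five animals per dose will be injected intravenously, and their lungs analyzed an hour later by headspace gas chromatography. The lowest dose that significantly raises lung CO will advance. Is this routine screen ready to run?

The chromatograph, like the synchrony score, merges contributions: the drug's CO and the 8–9 pmol/mg that lungs already contain. Here the trouble is probably dilution, with a fleeting addition lost in the background's variation. The screen could reject every dose or favor an excessive one.

Neuroscientists can recover their signal by recalculating, but no arithmetic tells these CO molecules apart. Since effective doses can leave tissue CO apparently flat, the selection rule must change. Establish tolerability, then image tumors weekly for two to four weeks, starting with about six mice per group and comparing each dose with its CO-depleted product. Advance the lowest tolerated dose that convincingly slows metastasis by a worthwhile amount.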